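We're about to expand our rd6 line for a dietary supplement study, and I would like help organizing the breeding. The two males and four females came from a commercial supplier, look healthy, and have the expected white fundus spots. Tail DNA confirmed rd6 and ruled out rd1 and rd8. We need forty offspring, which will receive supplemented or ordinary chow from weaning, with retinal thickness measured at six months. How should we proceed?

Start by going back to that tail DNA and testing for *Pde6b* rd10. It has turned up in one commercially obtained rd6 colony, although how widespread it is remains unknown. White spots won't exclude it, and neither will an rd1 assay aimed at exon 7. Carrier pairs yield around 25% homozygotes, which lack a detectable outer nuclear layer at six weeks. An uneven share of those between diets could mimic or bury a supplement effect.

1. Amplify exon 13 from all six adults and Sanger sequence c.1678C>T. The coding strand shows C in noncarriers, both C and T in carriers, and T in homozygotes.
2. Set up cages using only the noncarriers. Store their DNA, and screen any replacements on arrival.
3. Examine the initial litters by OCT at four and six weeks, and stay alert in later generations, when other recessive alleles may meet.
4. If some pups have unexplained detachment or extreme thinning, sequence genomes of affected and unaffected relatives at about 30-fold coverage, then confirm candidates in more mice.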